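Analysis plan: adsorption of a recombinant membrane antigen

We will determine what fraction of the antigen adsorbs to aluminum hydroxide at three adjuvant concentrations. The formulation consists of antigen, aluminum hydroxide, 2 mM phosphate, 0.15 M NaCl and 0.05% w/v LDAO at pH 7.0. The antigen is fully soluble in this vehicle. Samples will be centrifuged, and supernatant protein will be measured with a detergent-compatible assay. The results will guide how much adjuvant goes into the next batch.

Adsorption will be calculated by ordinary supernatant depletion against a matched aluminum-free control.

That approach can mislead when the analyte is CpG 1018. LDAO at 0.05% takes that oligonucleotide out of solution without aluminum, even in saline that stays clear at pH 7.0. Because laboratories' results differ, CpG assays call for a local comparison of aluminum-free recovery with and without detergent. This formulation, however, has no CpG to lose. The analyte is a protein that LDAO keeps dissolved, and taking the detergent out of the control could let it aggregate.

The procedure will be as follows.

1. Prepare replicate formulations at each adjuvant concentration, holding antigen, buffer, LDAO and final volume constant.
2. Prepare replicate controls with vehicle in place of the adjuvant, keeping LDAO at 0.05%. These define how much antigen is available to bind.
3. Prepare antigen-free blanks for the control and each adjuvant concentration to account for background signal.
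4. Mix all tubes for the same time at the same temperature, then centrifuge them together.
5. Withdraw the supernatants without disturbing the pellets, since carried-over adjuvant would bring bound protein with it.
6. Assay them against protein standards made in the same LDAO-containing vehicle. Subtract the appropriate blanks, keep readings within the calibrated range and correct for any dilution.
7. Calculate percent adsorbed as 100 × (1 − S/C), where S is the protein concentration in a formulation's supernatant and C is the mean concentration in the control supernatants.
8. Multiply C − S by the sample volume to obtain the mass adsorbed, and report the mean and standard deviation at each adjuvant concentration.

We will keep LDAO at 0.05% throughout and select the adjuvant concentration from these values.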